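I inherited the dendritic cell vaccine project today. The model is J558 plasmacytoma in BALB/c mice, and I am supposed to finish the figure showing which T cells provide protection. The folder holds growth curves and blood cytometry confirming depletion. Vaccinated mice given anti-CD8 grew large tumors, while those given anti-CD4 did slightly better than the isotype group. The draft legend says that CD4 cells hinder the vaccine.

Before I keep that legend, I need to know what else anti-CD4 could have bound. Nobody seems to have stained the tumor. I wouldn't expect CD4 on a plasma cell, but cancers don't always respect lineage. If ours has it, the antibody could be shrinking tumors enough to cover a real loss of immunity, and the blood results would look exactly the same.

So my first job is cytometry on our actual stock with the depleting clone, plus Fc block, viability dye, isotype and spleen cells. I also want cells from an untreated tumor, with host lymphocytes excluded, in case CD4 appears only in the animal.

Could this just be regulatory T cell removal? It could. If anti-CD4 slows growth in unvaccinated mice, I'll try hosts without T cells, where continued slowing would point toward the tumor itself.

If the stain is positive, I'll knock out Cd4 in the line and repeat, once I know that it still grows, is still controlled by vaccination and no longer responds directly to the antibody. If it is negative, ordinary depletion with matching unvaccinated groups will do. For now, my legend will say "undetermined."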